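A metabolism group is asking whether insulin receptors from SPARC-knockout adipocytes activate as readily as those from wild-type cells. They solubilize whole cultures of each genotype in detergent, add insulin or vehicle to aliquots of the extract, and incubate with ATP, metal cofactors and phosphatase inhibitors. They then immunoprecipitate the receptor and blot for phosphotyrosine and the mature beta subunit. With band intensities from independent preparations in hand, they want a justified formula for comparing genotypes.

Insulin is added after the membranes have been dissolved, and that determines the denominator. When ligand is applied to intact cells, it reaches only surface receptors. Losing a matrix protein can then distort phospho/total by changing the surface share, and a parallel surface measurement is needed. In these extracts, formerly internal and formerly exposed receptors have the same access to insulin, so ordinary phospho/total is the right measure.

To derive it, suppose a lane contains N mature receptors with an average phosphorylation p. Within the linear range of detection, the phosphotyrosine band has intensity P = k × p × N, and the beta-subunit band has intensity B = c × N, where k and c are detection constants. Therefore

P/B = (k/c) × p.

Receptor number cancels, taking differences in expression and precipitation yield with it. No term for location appears. Subtracting vehicle removes insulin-independent phosphorylation, and dividing by wild type on the same blot removes k/c.

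The calculation runs as follows.

1. Confirm that the bands are unsaturated and that both genotypes received the same insulin concentration, ATP concentration and incubation time.
2. Subtract local background from each band, reading phosphotyrosine at the position of the mature beta subunit.
3. Calculate P/B for every lane.
4. For each extract, calculate R = (P/B with insulin) − (P/B with vehicle).
5. Divide knockout R by wild-type R within each preparation.
6. Summarize those ratios across independent preparations, showing the individual values and a confidence interval.

A ratio near one with a narrow interval indicates similar insulin-induced phosphorylation per receptor. A ratio clearly above or below one indicates stronger or weaker activation in the knockout extract. The group can go ahead with the bands it already has and report the result as the responsiveness of solubilized receptor under these assay conditions.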